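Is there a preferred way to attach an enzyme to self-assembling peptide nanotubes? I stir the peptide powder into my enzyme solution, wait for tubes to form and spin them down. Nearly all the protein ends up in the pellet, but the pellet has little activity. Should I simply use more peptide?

Grow the tubes without enzyme, and remove leftover peptide before the two meet. Allow about three days for assembly, ultracentrifuge, replace the supernatant with fresh buffer, and then add enzyme overnight at 4 °C. Unassembled peptide can inhibit an enzyme that binds finished, oppositely charged tubes harmlessly, so adding more powder could make matters worse. This is established only for RubisCO with a few related peptides. Check yours by comparing untreated enzyme with enzyme given equal concentrations of freshly dissolved peptide or isolated tubes.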